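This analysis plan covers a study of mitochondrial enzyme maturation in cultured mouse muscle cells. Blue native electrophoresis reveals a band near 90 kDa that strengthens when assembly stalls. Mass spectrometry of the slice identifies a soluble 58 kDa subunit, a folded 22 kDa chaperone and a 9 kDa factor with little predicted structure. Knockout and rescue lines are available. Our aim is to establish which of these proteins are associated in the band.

The 9 kDa factor is probably disordered, which makes the 89 kDa total unreliable evidence. Such a protein can lift its complexes well above their masses and enter unrelated bands as self-oligomers.

**Primary analysis.** Assignment will rest on measured standards covering free proteins, self-oligomers, pairs and the trio. Each purified component will be serially diluted on native and SDS gels to detect ladders that collapse on denaturation. Reconstituted complexes will be verified, kept cold and run alongside extract, with complete lanes probed for every component.

**Decision rule.** Candidates migrating elsewhere will be discounted. If factor-containing complexes run high, while the subunit–chaperone pair and a factor oligomer both match, we will infer two overlapping species.

**Confirmation.** We will test whether the factor's signal persists after subunit knockout, and measure rescue expression because excess protein may oligomerize. Contacts will be reported only where co-immunoprecipitation across these lines agrees.

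**Limits.** These effects are not consistent across laboratories, so we will check them in our gel system. Matching positions will support identities without proving them.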